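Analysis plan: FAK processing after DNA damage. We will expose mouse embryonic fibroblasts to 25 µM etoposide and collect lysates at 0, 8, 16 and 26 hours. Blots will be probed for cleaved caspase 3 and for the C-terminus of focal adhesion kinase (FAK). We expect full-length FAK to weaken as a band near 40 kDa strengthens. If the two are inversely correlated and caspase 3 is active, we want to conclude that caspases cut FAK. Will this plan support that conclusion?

It will not, because the same pattern arises without cleavage. These cells respond to etoposide by making FRNK, a 40 kDa protein matching FAK's C-terminus, from its own transcript. The antibody detects both proteins, so even a perfect inverse correlation cannot show that one comes from the other.

The plan will therefore be amended as follows.

1. Treat Fak exon 15 knockout fibroblasts alongside wild-type cells. They lack FAK but retain the FRNK transcription unit, so any band induced in them cannot be a piece of FAK. This is the deciding comparison.
2. Include untreated cultures and cultures given etoposide plus QVD-OPh, and confirm that caspases are blocked. Run RT-PCR for FRNK's unique noncoding exon. A persisting band with induced transcript points to FRNK.
3. Confirm identity in cells deleted for the Frnk-specific noncoding region. The band should disappear while FAK matches that of treated wild-type cells.

We will map cleavage sites only if the band requires FAK. If it appears in the knockout, as expected, we will follow up its transcript.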